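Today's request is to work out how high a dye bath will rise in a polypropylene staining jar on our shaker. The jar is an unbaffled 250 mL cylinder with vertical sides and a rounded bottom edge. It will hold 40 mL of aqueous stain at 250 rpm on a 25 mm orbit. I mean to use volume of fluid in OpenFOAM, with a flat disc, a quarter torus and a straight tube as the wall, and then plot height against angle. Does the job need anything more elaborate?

The quarter torus makes me think of conical flasks. When OpenFOAM simulates 40 mL of water in a 250 mL flask at this speed and orbit, topping that shape with a cone leaves a kink. The crest and tail then drop, by around 15 mm at worst, and a false shoulder appears.

My jar's sides are vertical, though. A quarter torus also finishes vertically, so it already runs into the tube without any change of slope. I have nothing to smooth. I'll build the three pieces as planned and plot the heights.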